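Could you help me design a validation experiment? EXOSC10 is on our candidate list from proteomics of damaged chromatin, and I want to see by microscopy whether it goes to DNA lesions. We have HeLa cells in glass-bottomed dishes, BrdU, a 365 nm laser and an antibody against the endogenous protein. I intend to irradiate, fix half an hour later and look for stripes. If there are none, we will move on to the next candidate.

A quick negative from that experiment could make you discard a real hit. EXOSC10 is so concentrated in the nucleoli of HeLa cells that its damage stripes can be too indistinct to call. A low dose of actinomycin D sends it into the nucleoplasm and gives more prominent stripes, so build that into your first session.

1. Sensitize two dishes with BrdU as you normally would.
2. Add 40 nM actinomycin D to one for 1 h before irradiation, and add vehicle to the other. Do not borrow a micromolar dose from a transcription shutoff protocol. At 40 nM the drug favours RNA polymerase I over polymerase II, and inhibiting polymerase II cuts the recruitment you hope to see.
3. Irradiate both dishes with the same laser settings, leaving some neighbouring cells untouched.
4. Fix at 30 min and stain for EXOSC10 together with γH2AX, which shows where the damage lies.
5. Acquire all images with the same settings. Check that EXOSC10 has moved into the nucleoplasm in the treated dish, and compare γH2AX between dishes.
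6. In 20–30 cells per preparation, divide the number of γH2AX stripes containing EXOSC10 by the total number of γH2AX stripes, and multiply by 100.

Should γH2AX be stronger with the drug, or the released protein form no stripes, try less. Try slightly more only if EXOSC10 remains in the nucleoli.

State the pretreatment in your figure legend. Those stripes do not measure how much recruitment happens in untreated cells, because the drug might itself encourage recruitment.

If your vehicle dish already shows clear stripes, validate the hit without the drug. If it does not, and pretreatment reveals them with no rise in γH2AX, keep EXOSC10 on your list and run the replicates at 40 nM.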